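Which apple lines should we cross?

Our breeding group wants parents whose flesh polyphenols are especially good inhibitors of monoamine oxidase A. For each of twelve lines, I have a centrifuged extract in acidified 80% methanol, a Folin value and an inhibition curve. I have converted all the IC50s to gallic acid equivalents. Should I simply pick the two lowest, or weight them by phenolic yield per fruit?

Apple flesh extracts made this way retain substantial thaumatin-like protein, and that protein fraction inhibits monoamine oxidase A on its own. A line could therefore top either ranking partly because of its protein. Choose parents after removing it.

Start with a Coomassie-stained, reducing 15% SDS gel, using extract from 20–35 mg of flesh per lane and one lane of sample buffer. Look around 33 kDa. The evidence comes from a single cultivar in vitro, so inspect all twelve. Bradford alone won't settle it, since polyphenols interfere.

Pass each extract through Superdex 75 under native conditions. Save the protein near 0.6 column volumes and the phenolics near 0.9 and 1.3. Strip off the final phenolic pool with 1 mL of 1 M NaOH and neutralise it straight away. With twelve lines, ultrafiltration may be easier, provided you demonstrate both loss of the band and good phenolic recovery.

Repeat Folin on the band-free material, then test crude, protein and phenolic samples against matching blanks. Rank on the phenolic IC50s, and consider yield afterwards.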